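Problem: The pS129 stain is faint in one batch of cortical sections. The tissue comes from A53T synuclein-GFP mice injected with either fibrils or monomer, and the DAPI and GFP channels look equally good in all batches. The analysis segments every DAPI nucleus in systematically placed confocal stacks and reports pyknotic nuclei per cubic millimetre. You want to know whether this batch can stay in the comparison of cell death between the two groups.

Diagnosis: Check whether the antibody decides which cells get counted. It does when death is scored only in cells whose inclusions carry both GFP and phosphoserine-129 synuclein (pS129). Even with good staining, a few inclusions in these mice lack pS129, and they often lie beside pyknotic nuclei, so that rule loses dying cells. Such an analysis needs inclusions called from GFP first.

Your count starts from every DAPI nucleus, in fields chosen by position. A dying cell is included whatever its inclusion looks like, and even if it has none. The faint stain cannot affect the result.

Action: Keep the batch and run the analysis as planned.

1. With group labels hidden, score shrunken, intensely stained nuclei by the same criteria in all batches.
2. Divide each mouse's pyknotic count by the tissue volume sampled.
3. Compare the fibril and monomer groups, using one value per animal.

Report the result as the density of pyknotic nuclei at the time of collection. Repeat the antibody stain only if you also need to measure phosphorylated pathology.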